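Part of a brain scan can darken when EEG is recorded at the same time, probably because of the cables. Software that recognises brain by its brightness then excludes living cortex, and the untested region looks inactive on the final map. The general fault is a definition that mistakes a place where recording failed for a place where nothing happened.

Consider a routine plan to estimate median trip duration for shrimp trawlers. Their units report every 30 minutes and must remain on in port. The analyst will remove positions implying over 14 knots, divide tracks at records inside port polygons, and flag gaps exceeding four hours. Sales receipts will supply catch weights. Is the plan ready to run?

The plan recognises an event only if an instrument registers it in the expected way. Its errors will consequently gather among poorly recorded events, however real they are. The polygon acts as the brightness mask, and a silent stay in harbour as the darkened cortex. Such a stay will be counted as sea time, joining two trips and inflating duration. Dim cortex may retain a signal to rescue, but a gap contains none, so the evidence must come from its edges.

The plan needs another stage. Compulsory transmission can still leave around an eighth of trips without a port record at one end, and flags merely mark the trouble. From each gap, subtract the time needed to steam from the last position to port and out to the next. Split inbound-then-outbound tracks with enough time left for a stop, calibrating each port separately. Check these calls against the receipts, and place each boundary by travel time to the dock, never at the gap's midpoint.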